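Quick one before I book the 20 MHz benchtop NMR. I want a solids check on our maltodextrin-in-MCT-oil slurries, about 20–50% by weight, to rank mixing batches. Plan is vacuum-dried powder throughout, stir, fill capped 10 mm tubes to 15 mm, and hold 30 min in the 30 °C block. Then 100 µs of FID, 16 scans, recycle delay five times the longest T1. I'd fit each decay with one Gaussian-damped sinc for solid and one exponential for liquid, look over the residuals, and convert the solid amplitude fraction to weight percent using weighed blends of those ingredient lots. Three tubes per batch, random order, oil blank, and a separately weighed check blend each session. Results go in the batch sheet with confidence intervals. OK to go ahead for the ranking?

Let us start with what the signal measures. Protons in dry, glassy maltodextrin lose their signal within a few tens of microseconds, while those in liquid oil barely decay over our window. A wrong ranking would need something to alter that split in the batches without affecting the check blend.

Water is the first candidate, since it adds mobile protons and can soften the carbohydrate. However, we use vacuum-dried powder throughout, cap the tubes and calibrate with the same lots, leaving little room for a moisture mismatch. Crystallised fat would also count as solid, but ordinary MCT oil is fully liquid at 30 °C, and the oil blank would expose an exception.

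Then we have the receiver dead time, roughly ten microseconds, which hides the start of the solid decay. A poor line shape could bias the extrapolated amplitude. The Gaussian-damped sinc suits the shallow oscillation expected from rigid carbohydrate, and any consistent remaining bias goes into the weighed calibration. That calibration also handles the different hydrogen contents of powder and oil. Magnet inhomogeneity barely bends the liquid decay within 100 µs, so one exponential is adequate, and waiting five times the longest T1 leaves under one percent saturation.

Settling deserves the most thought, because powder can sink during the thirty-minute hold, and real batches might settle differently from blends. This would matter if a tall column extended beyond the coil. A 15 mm fill is short enough to sit within the usual sensitive region of this kind of probe, so we should count essentially the same protons wherever the powder ends up. Settling before filling could also distort the sample, but we stir first, and three separate tubes should reveal erratic sampling.

I would go ahead as planned. I am fairly confident that the remaining risk of systematic misranking is small across 20–50% solids. Batches with very similar contents may be indistinguishable, and the confidence intervals you already intend to report will show that.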